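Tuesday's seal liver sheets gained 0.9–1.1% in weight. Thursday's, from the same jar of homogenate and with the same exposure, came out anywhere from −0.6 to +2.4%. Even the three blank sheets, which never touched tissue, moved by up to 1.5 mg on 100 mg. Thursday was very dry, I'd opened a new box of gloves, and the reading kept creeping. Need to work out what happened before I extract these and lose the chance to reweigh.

My best bet is static. Silicone charges easily, and dry air, new gloves and a creeping reading all fit. The blanks moved by more than the 1 mg gain I'm looking for, so Thursday's weights tell me nothing about uptake. I'll hold off extracting and keep the sheets cold in closed glass vials.

1. I'll let them reach room temperature, then check the balance with a 100 mg metal weight. If that creeps too, I need to look at drafts, temperature or the balance itself.
2. I'll reweigh the blanks using metal forceps, passing each through an ionizer or enclosing it in tared aluminium foil. If they return to their starting weights, static is confirmed.
3. If they're steady but heavy, I'll suspect glove residue, wipe them with a damp lint-free tissue, dry them and return to the old gloves. A persistent downward drift in exposed sheets alone would mean water is still evaporating.
4. Once the blanks repeat within about 0.1 mg, I'll weigh every sheet twice and extract.

If the starting weights were also affected, I can dry the extracted sheets to constant mass and use that as the tare, checking against the blanks for silicone loss. Failing that, Tuesday's 1.0% is a reasonable stand-in, flagged as an estimate.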